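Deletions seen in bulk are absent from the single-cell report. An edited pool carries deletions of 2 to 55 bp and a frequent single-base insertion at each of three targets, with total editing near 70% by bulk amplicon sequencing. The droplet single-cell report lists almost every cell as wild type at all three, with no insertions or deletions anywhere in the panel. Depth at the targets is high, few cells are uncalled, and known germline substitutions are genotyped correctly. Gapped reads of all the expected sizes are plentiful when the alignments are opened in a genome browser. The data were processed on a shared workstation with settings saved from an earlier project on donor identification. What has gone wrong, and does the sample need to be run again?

The saved settings are almost certainly restricting the analysis to substitutions, as is usual for donor identification. You need to reprocess the data, but the sample does not need another run, since the edits were sequenced and aligned correctly.

Open the earliest unfiltered variant file and look at the three cut sites:

- If indels are absent, calling was probably limited to SNPs or a list of known sites. Enable indels, remove that list, and repeat calling from the barcoded alignments.
- If indels are present, a later filter or export step removed them. Clear any variant-type restriction or whitelist and regenerate the report.

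The safest route is a fresh configuration with the correct panel and reference. Relax filters on the minimum fraction of mutated cells, since each deletion may be rare, and combine indels overlapping a window of about 10 bp either side of each cut when classifying cells.

Then confirm that the edited allele fraction is near the bulk 70%, and that both the single-base insertions and 55 bp deletions appear. If longer deletions remain missing, split reads by cell barcode and use an editing-specific tool such as CRISPResso2. Save the settings under a new name, and recheck other projects that used the old ones.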